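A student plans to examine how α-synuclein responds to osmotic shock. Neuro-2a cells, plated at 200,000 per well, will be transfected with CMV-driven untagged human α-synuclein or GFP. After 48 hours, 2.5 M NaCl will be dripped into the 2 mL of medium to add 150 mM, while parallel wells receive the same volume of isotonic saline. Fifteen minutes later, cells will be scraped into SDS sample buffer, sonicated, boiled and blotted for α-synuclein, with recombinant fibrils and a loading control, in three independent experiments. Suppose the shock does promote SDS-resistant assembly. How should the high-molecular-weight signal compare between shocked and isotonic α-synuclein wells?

Let's work out the shock first. Adding about 130 µL of 2.5 M NaCl to 2 mL supplies the extra 150 mM and takes us from roughly 300 to 600 mOsm. Cells lose water within seconds to minutes, concentrating their contents, and we are assuming that this promotes assemblies that survive SDS.

We might worry that CMV-driven expression makes α-synuclein aggregate by itself. But both sets of wells have the same construct, the same 48 hours of expression and the same added volume, so any pre-existing aggregate appears in both. Fifteen minutes is too short for expression to diverge much. To hide the effect, background aggregation would have to be nearly saturating, whereas untagged wild-type α-synuclein normally runs overwhelmingly as monomer after boiling in SDS. Overexpression may sensitise the cells, which limits extrapolation to endogenous levels, but it cannot create the difference alone.

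We should also consider the dripping, because cells beneath a drop may briefly meet much more than the final salt concentration. That could change the size of the response appreciably, so delivery and mixing should be consistent. It is still a hyperosmotic shock, however, and would not reverse the comparison.

Finally, could carried-over salt create a smear during lysis? Once the medium is removed, the residual film adds only roughly tens of millimolar at most to the sample buffer. That is unlikely to assemble a protein being denatured in SDS.

We should therefore see more high-molecular-weight α-synuclein in the shocked wells, as a ladder or smear and possibly material at the top of the gel, so the stacking region is worth transferring. Isotonic wells should show mainly monomer near 15 kDa, with little above it, and GFP wells should show little specific signal. The monomer band need not visibly weaken, since converting a small fraction can give a clear increase.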